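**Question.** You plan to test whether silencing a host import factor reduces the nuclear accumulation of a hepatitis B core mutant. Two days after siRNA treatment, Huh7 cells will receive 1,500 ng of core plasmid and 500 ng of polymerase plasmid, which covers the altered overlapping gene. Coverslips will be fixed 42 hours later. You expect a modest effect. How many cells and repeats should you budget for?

**Model answer.** Sample size depends on the gap to be detected, and this design measures that gap with one component generously supplied. Oversupply can mask regulation that operates at natural levels. Thus a protein marked for destruction can appear stable when made from a very strong promoter, probably because it swamps the cell's disposal machinery.

Here the component is polymerase, at 1:3. Its particular tendency is to retain core in the cytoplasm, for reasons still untested. Control cells may consequently have little nuclear core to lose, and a real import factor could be dismissed. Counting more cells would only measure the diminished gap more precisely.

The budget should therefore begin with a pilot that brings polymerase below one-fifth of the core plasmid's mass. Fix core at 1,750 ng and compare 0, 60, 125 and 250 ng of polymerase, balanced with empty vector. Favour the low end if nuclear staining declines with dose. Include wild type, which can itself be nuclear, with matched dose, timing and antibody, and compare expression by Western blot. Then allow about 500 core-positive cells per coded sample in three independent experiments, adding repeats if the pilot's variability demands it.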